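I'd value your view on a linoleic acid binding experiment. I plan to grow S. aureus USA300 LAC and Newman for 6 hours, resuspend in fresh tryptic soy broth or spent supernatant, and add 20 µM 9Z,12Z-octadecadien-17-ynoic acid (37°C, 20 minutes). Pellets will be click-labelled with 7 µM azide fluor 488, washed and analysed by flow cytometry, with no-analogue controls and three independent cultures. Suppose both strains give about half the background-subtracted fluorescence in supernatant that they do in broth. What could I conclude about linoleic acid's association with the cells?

What catches my eye is the alkyne at carbon 17, since you are measuring an analogue and it has to behave like linoleic acid. It is a very small change, though. The probe keeps the 18-carbon chain, the carboxyl group and both cis double bonds, which largely govern how it partitions into membranes and binds proteins. The bulky fluorophore goes on only after binding is over.

Could the tag alter antimicrobial potency? Perhaps somewhat, but you are measuring association over 20 minutes, and that doesn't require killing. The same probe also goes into both media, so a modest change in its affinity would affect both readings. To mislead you, the supernatant would have to act specifically on the alkyne, and I see no good reason to expect that.

So I'd take the result as it stands. In both LAC and Newman, spent supernatant roughly halves the association of the probe, and by reasonable inference linoleic acid, with the cells. That would fit released material sequestering the fatty acid, and fractionating the supernatant would be the way to find what is responsible.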